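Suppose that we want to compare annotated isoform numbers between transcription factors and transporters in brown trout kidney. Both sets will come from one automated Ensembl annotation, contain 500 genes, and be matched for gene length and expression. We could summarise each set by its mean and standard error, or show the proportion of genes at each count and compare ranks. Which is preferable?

Longer genes offer more opportunities for splicing, but the matching has dealt with length.

The choice turns instead on using computer-compiled counts whose upper range is unexamined. If compilation halts at a quota, a value at that quota is known to be high, but its size is unknown. A mean needs the size, whereas ranks can accommodate a shared top category.

A transcript quota in trout would probably cost the richer set more, leaving two deceptively close means. The second approach is therefore preferable, and also exposes the tail to view.

Such a ceiling appears at ten transcripts in Ensembl's Atlantic salmon annotation, release 112, and is suspected to be technical. Trout needs its own check. Tabulate all its genes and look for a sudden end at a low or round count. If the tail tapers smoothly, use every gene. If it stops short, label the last category "this many or more", report each set's share, and omit it from any means. Run an expression-stratified permutation Wilcoxon test with that category tied and again without it, reporting any change in conclusion.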